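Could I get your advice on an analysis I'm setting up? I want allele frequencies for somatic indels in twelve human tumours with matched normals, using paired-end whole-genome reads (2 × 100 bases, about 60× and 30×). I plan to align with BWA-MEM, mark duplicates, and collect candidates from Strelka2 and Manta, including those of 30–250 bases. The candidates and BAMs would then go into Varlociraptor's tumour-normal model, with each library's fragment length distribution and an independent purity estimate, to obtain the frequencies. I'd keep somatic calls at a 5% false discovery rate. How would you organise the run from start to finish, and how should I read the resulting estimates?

Varlociraptor realigns reads against both alleles and combines that evidence with fragment lengths and mapping uncertainty. With 100-base reads, simple counting would underestimate your 30–250-base indels because supporting reads get clipped, but the model uses those reads and accounts for unequal sampling of the alleles, so your plan suits this range.

I'd align, mark duplicates, run Manta, and pass its small indel candidates to Strelka2. Then merge, left-align and deduplicate both callers' candidates, keeping resolved insertion sequences. Estimate alignment properties per library, preprocess tumour and normal against the same candidates, call jointly with your purity estimate, and control the false discovery rate at 5% for the somatic tumour event.

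Read each estimate as the allele fraction within the cancer cells, already adjusted for purity. A clonal heterozygous indel in a diploid region should sit near 0.5, with a sampling standard error of roughly 0.06–0.10, larger at low purity or with few informative fragments. Clearly lower values suggest subclonality once local copy number is considered. Expect about 95% of retained calls to be somatic.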